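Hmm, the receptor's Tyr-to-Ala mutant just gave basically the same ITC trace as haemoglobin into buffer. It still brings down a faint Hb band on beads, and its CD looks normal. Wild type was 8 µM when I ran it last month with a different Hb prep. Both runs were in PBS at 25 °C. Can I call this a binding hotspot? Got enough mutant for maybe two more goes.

Not yet. The mutation may well weaken binding, but a flat trace can also mean that the new Hb prep is at fault or that binding gives almost no heat at 25 °C. Starting from 8 µM, even a tenfold loss could look nearly flat at ordinary concentrations. The faint band only counts if it exceeds a beads-only control, and normal CD excludes gross unfolding but not local changes.

Before using more mutant, repeat the wild type with the current Hb. Check the Hb spectrum for oxidation and match last month's ligand state and concentration basis (haem or tetramer). Check its history too: oxyHb left overnight above about 1 mM tetramer without reductant can stop binding, even at 4 °C, probably through side-chain oxidation that the visible spectrum won't show. If wild type also fails, make fresh Hb, since adding reductant afterwards may not rescue it.

For these runs, dialyse everything into the same PBS with fresh 1 mM β-mercaptoethanol. If your receptor needs disulphides, instead gel-filter both proteins into plain PBS just before use.

If wild type reproduces, spend the first mutant run at 10 to 15 °C, with a matching Hb-into-buffer blank. Binding enthalpy usually changes with temperature, so a silent interaction should appear. Keep perhaps 30 to 50 µM mutant in the cell and raise Hb to 1 to 2 mM haem, which improves your chances of seeing weak binding too. If you get a curve, run wild type at that temperature and use your last go as a repeat.

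If it's still flat, put the remaining mutant into SPR or BLI alongside wild type. Immobilising the receptor takes only micrograms, and neither method depends on heat. Use a reference surface, since concentrated Hb can be sticky. Failing that, do side-by-side pull-downs across an Hb dilution series.

The usual hotspot threshold is about 2 kcal/mol, or 30-fold, so you need evidence that the Kd is around 240 µM or weaker. Until then, I'd write "no binding detected by ITC under these conditions".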